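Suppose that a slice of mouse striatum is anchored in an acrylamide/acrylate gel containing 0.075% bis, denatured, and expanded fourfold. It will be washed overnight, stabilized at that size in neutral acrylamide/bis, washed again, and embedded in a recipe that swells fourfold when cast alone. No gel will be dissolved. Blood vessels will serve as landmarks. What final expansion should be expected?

Multiplying four by four borrows a number measured for a material alone and applies it to that material formed inside another. If the host has unspent reactive sites, the newcomer can bond to it as it grows, and the pair may behave quite differently. Rinsing makes no difference to sites that belong to the host itself.

The hosts here are the first two gels. Both retain vinyl groups from half-reacted bis, which the following polymerization can incorporate. Those connections probably limit chain movement. Sixteenfold is therefore a nominal figure, and the slice may fall short or swell unevenly, although some uncleaved recipes do reach it. Dividing image distances by 16 after a shortfall would make every structure seem too small. The true factor is the expansion retained when the last gel sets, multiplied by the composite's subsequent swelling, and both must be measured from the vessels.

To favour independent networks, consume the remaining vinyl groups after each of the first two castings. Incubate the gel for 2.5 hours at 37 °C, gently agitated, in pure water containing 0.2% ammonium persulfate and 0.2% TEMED but no monomer. Wash for 30 minutes at 37 °C and another 30 at room temperature before proceeding. Carry an adjacent slice through unquenched. If bonding is limiting this recipe, the quenched slice should swell further or more uniformly.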